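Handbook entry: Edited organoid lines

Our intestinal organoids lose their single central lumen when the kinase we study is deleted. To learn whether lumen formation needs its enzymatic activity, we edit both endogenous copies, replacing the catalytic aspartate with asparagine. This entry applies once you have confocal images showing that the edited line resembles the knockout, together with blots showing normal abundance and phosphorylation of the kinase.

1. Knock in a second inactive substitution, because a folded, primed mutant can also lose non-catalytic functions. PKCα D463N binds ATP over 1,000-fold more weakly than wild type and is regulated differently, while the equally inactive D463H mimics or exaggerates wild type.

2. Titrate ATP and ADP against each purified variant, since blots cannot reveal nucleotide binding. Estimate ATP occupancy as [ATP]/([ATP] + Kd). Choose alleles by measurement, as histidine may not suit your kinase.

3. Follow turnover and fractionation after stimulation, because the allele that tracks wild type deserves most weight.

4. Score lumens in both edited lines beside parental and knockout organoids. Confirm matched protein levels, since a shortage could also cause failure.

5. If either allele supports lumens, conclude that catalysis is dispensable here, but look for effects exceeding wild type, which could signal a bypass. If both fail and one is normally regulated, corroborate with acute inhibition, remembering that ATP-competitive drugs also change conformation.

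Findings vary between labs, so use steps 2 and 3 to check whether your alleles really differ.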